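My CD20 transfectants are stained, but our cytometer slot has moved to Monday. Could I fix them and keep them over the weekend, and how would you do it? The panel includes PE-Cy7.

Yes, fix them today and they should be fine on Monday. PE-Cy7 can degrade with light and prolonged exposure to fixative, so fix briefly and store the cells in buffer.

Wash once in PBS, resuspend thoroughly in 1 to 2% methanol-free formaldehyde in PBS, and leave for 15 to 20 minutes at 4 °C in the dark. About 100 µL per well or 500 µL per tube is enough. Wash twice, resuspend in PBS with 1% BSA, and keep them sealed and wrapped in foil at 4 °C. Don't freeze them or use alcohol fixatives. A commercial stabilizing fixative made for tandem dyes is a good alternative if you have one.

Fix and store your unstained and single-stain controls the same way, using the same PE-Cy7 antibody vial, so compensation reflects any change in the dye. Breakdown appears as extra signal in the PE channel, which matters most if you have a dim marker there.

If you need a viability stain, use a fixable amine-reactive dye in protein-free PBS before fixing, as PI, DAPI and 7-AAD won't be reliable afterwards. On Monday, resuspend well, filter any clumps and expect to adjust the scatter gate a little.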